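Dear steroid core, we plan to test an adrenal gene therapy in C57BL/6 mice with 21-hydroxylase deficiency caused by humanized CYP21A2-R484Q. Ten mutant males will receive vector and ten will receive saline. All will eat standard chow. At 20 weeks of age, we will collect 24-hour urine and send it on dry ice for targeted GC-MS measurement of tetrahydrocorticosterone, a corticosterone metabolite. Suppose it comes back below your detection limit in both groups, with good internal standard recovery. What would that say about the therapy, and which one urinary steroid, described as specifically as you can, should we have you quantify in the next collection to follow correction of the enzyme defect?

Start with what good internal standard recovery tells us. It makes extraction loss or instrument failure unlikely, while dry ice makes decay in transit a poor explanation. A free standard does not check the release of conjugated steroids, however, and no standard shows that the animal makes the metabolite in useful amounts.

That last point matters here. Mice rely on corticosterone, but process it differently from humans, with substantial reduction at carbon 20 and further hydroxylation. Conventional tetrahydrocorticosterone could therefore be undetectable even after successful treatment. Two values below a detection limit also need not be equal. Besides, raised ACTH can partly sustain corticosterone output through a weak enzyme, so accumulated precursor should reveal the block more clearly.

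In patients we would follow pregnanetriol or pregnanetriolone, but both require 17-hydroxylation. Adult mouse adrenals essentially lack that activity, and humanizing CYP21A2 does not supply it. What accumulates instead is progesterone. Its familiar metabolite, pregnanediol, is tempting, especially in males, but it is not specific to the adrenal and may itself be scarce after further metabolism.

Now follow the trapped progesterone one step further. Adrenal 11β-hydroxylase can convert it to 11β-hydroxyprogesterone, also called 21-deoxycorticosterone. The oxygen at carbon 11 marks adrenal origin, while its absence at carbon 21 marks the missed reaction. On leaving the adrenal, this steroid passes through the liver, where it meets hydroxylases as well as reductases. Why would it escape the extra hydroxylation that we just invoked for corticosterone? We have no reason to think it does, so reduction alone probably predicts too few hydroxyl groups. We should be seeking a ring-reduced progesterone hydroxylated several times.

No pathway diagram will tell us how many times. That detail was found experimentally in these animals, whose urine tends to be rich in a tetrahydroprogesterone with three added hydroxyls, probably at carbons 6, 11 and 16. Support for it is still slender, the stereochemistry is unsettled, and a fall after therapy remains an expectation.

The undetectable result would not tell you whether the vector worked, since normal males can read blank too. Have us quantify tetrahydroprogesterone with three additional hydroxyl groups in the next 24-hour collection, looking for a decrease relative to saline. A human steroid library risks missing or misnaming it, so we would first identify the peak by comparing full scans from mutant and wild-type males.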